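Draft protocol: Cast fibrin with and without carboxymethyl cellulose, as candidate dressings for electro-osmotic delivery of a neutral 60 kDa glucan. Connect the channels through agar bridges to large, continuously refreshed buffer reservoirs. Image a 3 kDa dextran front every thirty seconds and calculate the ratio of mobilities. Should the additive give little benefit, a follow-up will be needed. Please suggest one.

Comments: Electrode-driven pH drift will occur to most readers, but the bridges and refreshed buffer take care of it. The weaker point is that a light molecule is standing in for a heavy one across two different networks. Changing a network can change which sizes pass easily, so a modest benefit for one solute says little about another.

If plain fibrin hinders the glucan and the blend relieves that hindrance, the small dextran could miss the improvement, and a useful dressing would be dropped.

In dilute crosslinked gelatin, neutral tracer mobility can fall with size, yet rise with size once polyacrylate is included, so a small tracer can understate the benefit about threefold. Altered pores are the probable cause. Agreement between laboratories is patchy, and fibrin may behave differently, so the follow-up should test for it:

1. Run neutral 3, 10 and 70 kDa dextrans in both gels, in the intended medium, with at least three channels each.
2. Calculate each field as current times measured resistance, divided by channel length.
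3. Record equal field-on and field-off periods, and divide the velocity difference by the field.
4. Plot mobility against size, allowing either slope, and judge the additive at the size nearest the glucan.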